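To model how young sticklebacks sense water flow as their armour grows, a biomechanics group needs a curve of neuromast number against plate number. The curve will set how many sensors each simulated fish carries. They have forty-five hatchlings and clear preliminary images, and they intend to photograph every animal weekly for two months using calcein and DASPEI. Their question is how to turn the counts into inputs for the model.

On average, counted neuromasts equal true neuromasts times the fraction labelled. Repeated DASPEI reportedly makes that fraction unreliable. Since exposures would accumulate alongside plates, heavily armoured model fish could receive too few sensors.

Therefore hold exposures at one. Fit the curve to fresh fish at each stage, double stained once and retired, and obtain plate timing from a separate cohort given only weekly calcein.

Support for this precaution is slight and mixed across laboratories. Check whether it applies locally by comparing restained fish with stage-matched, newly stained siblings for both months.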